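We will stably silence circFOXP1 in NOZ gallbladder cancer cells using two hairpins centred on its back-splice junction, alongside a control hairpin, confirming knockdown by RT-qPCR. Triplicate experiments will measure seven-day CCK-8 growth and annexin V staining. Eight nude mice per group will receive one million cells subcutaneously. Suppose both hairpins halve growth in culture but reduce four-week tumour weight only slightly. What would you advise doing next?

Let's follow the hairpin from cell to tumour. Once processed, it could bind linear FOXP1 as well as the circle. But a junction-centred guide matches only about half its length to either linear end, too little for efficient cleavage. With two hairpins agreeing, that is an unlikely explanation, and a linear FOXP1 qPCR checks it cheaply.

Next we turn cells into a CCK-8 signal, which reflects dye reduction as well as cell number. Lower metabolism could exaggerate the growth defect, so we should count cells once. Even a true halving represents only one lost doubling in seven days.

Then we inject the cells and leave them four weeks without selection. Cells with weak knockdown can outgrow the rest, and our final weight also includes stroma and necrosis. Stroma would have to dominate to hide a halving, whereas escape is quite plausible over that time.

We should therefore first measure circFOXP1 in the harvested tumours against the injected cells, using junction-spanning primers and a human-specific reference, and examine Ki-67 and early volume curves. If expression has recovered, we repeat with more durable knockdown. If it remains suppressed, we accept that the circle supports growth in culture but contributes little in this subcutaneous model at that level of knockdown.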